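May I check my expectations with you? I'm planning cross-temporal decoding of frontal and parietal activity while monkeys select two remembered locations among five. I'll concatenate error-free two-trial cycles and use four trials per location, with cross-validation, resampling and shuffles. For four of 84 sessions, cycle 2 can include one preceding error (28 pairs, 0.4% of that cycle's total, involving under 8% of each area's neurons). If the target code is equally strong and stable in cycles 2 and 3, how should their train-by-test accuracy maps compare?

Let's start with what each map measures. We train on location patterns at one time and test at another, so accuracy depends on how distinct the patterns are relative to noise and how well they persist. If those properties match across cycles, a difference has to come from how we handle the trials.

The one step that treats the cycles differently is admitting pairs after an error. Such trials could carry lingering feedback activity or a trace of the wrong location, blurring the cycle 2 templates. But we have 28 pairs, 0.4% of the total, touching under 8% of each area's neurons. Even if resampling gives them extra weight in those sessions, and we pessimistically let them fill one of the four slots at every location, they supply under 2% of the population's data. They also still end in correct choices, so much of their target signal should be intact. To reshape the map, those few neurons would have to dominate decoding and change sharply after errors, which is unlikely.

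We should also ask what concatenating and using only four trials do. Joining trials creates a seam, and small training sets give noisy templates and lower accuracy. Both apply equally to the two cycles as long as we align and label them the same way, so they affect the maps' appearance without favouring either.

We should therefore expect essentially matching maps for cycles 2 and 3 within each area, with similar diagonal accuracy, similar off-diagonal spread and only sampling noise in their difference. Wherever the code persists over time, we should see the same blocks of generalisation in both, though these needn't span the two trials, since the selected target changes. Rerunning without the four sessions is an easy confirmation, and it should leave the picture unchanged.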